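Does your software know what it has outlined? In biofilm assays, it scores dark objects as bacterial communities held together by matrix. After viral attack, mutants that make no matrix can form loose imitations, which are scored too and disguise the defect.

In pollen assays, it scores stained particles as live grains. Certain cultivars also have stained blebs, probably leaked cytoplasm, which raise their apparent viability. In both assays, a mimic concentrated in some samples distorts the comparison.

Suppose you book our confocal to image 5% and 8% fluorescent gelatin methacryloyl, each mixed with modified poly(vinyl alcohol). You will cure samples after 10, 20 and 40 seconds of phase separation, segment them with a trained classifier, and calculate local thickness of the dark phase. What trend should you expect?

Expect pores to grow, although the reported values may lag. Local thickness fits spheres between bright outlines, whatever those outlines belong to. As pores coarsen, they can capture gelatin droplets, which mimic walls as the clumps mimic biofilm and the blebs mimic grains. Smaller spheres fit, so an affected formulation seems finer than it is. We cannot predict which, if either, will be affected.

Retraining won't help, because the droplets really are gelatin. Browse the pore interiors, find islands surrounded by pore in 3D, and relabel them as pore. Avoid slice-by-slice filling, which erases real struts. Keep the original mask for phase fractions, and check corrected diameters against manual ones drawn straight past the droplets.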